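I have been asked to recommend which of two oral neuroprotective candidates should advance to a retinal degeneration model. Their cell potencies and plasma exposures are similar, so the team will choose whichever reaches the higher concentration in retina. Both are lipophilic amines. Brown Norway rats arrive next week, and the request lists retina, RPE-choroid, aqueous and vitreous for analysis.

Both compounds could bind melanin, and freshly dissected retina usually carries some pigment. With contaminating mass fraction f and an RPE-choroid/retina concentration ratio R, my result is inflated by 1 + f(R − 1). A hundredfold ratio and 1% contamination would double it. I could end up recommending the better melanin binder, so I will fix briefly to get clean retina.

First I need an extraction solvent. I will incubate each drug at 1 µM with 1 mg/mL melanin for two hours, spin, and measure recovery from the pellet, trying 4:1 ethanol:water with and without 100 mM ammonium hydroxide.

Collection will run as follows.

1. Straight after euthanasia, with the eye in place to prevent collapse, I take about 10 µL of aqueous through the cornea with a 30G syringe. I puncture 2 mm behind the limbus with a 20G needle, collect about 6 µL of vitreous by pulled, broken-tipped capillary, and freeze both fluids.
2. I enucleate, trim, and fix in 2 mL of 10% neutral buffered formalin at room temperature, timing 90 minutes carefully.
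3. I blot, cut around the limbus, and remove cornea, iris-ciliary body and lens.
4. I quarter the cup, clear leftover vitreous, release the retina at the optic nerve and ora serrata, and lift it. I pick off pigment and reject badly contaminated pieces.
5. I peel RPE-choroid from sclera, avoiding ciliary remnants, and weigh each tissue.

I will check separation by histology, since melanin absorbance misses contamination below about 1%.

I expect little drug loss in this strain, but the evidence is slim, and unequal losses could reverse my ranking. For each candidate I will consider formaldehyde reactivity and calculate 100 × fixed/fresh concentration from paired eyes, pooling retina, RPE-choroid and sclera. Left-right differences in the fluids will indicate noise. Pooling can hide retinal loss or redistribution, so a narrow lead will not decide the matter.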